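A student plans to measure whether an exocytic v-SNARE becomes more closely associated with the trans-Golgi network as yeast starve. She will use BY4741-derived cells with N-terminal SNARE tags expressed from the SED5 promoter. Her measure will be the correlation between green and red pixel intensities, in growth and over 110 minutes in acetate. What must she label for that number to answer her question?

Two channels can reveal a shared compartment only if both labels are concentrated on it. Write each pixel's intensity as uniform background plus compartment signal plus noise, assuming the noise is independent between channels. Correlation subtracts the mean, removing the background, and independent noise contributes no covariance. Only the compartment signals remain, so a diffuse reporter gives little correlation even when compartments persist.

Weakly expressed GFP-Snc1 becomes just such a reporter in nearly every acetate-starved cell. GFP-Snc2, for unknown reasons, keeps a few bright, enlarged puncta.

It follows that she should put one GFP on Snc2 at its own locus. The second label must mark the trans-Golgi network during starvation, as Drs2 and Tlg2 both do. Noise lowers correlation, so the pairing of GFP-Tlg2 with dim mCherry-Snc2 is her second choice.

She should therefore use GFP-Snc2 with Drs2-3xmCherry, image during growth and after about 30 and 95 minutes in 2% potassium acetate, and score cells with foci in each channel before calculating correlation within cells.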